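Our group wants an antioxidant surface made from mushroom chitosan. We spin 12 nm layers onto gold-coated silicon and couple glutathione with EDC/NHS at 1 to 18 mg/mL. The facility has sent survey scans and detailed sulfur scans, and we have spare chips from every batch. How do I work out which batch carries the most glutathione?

XPS counts sulfur near the surface whether it sits on the polymer or on the metal. Your chitosan is merely adsorbed, and concentrated thiol can apparently take its place on the gold, so the most sulfur-rich batch may have the least coating.

Start with the spare chips. Measure their dry thickness by ellipsometry against chips exposed to buffer alone, and requantify the surveys with Au 4f included. An intact layer lets little gold signal through. A thinner layer with more gold showing is detaching, and that batch is out.

Next, fit S 2p and also discard batches with gold thiolate near 162 eV. Do not reinstate a thinned batch because it lacks this peak, since damage begins before thiolate becomes detectable.

Rank the survivors by total sulfur times the area fraction near 164 eV, and adopt the lowest concentration on the plateau. Displacement is an inference from limited evidence, so locate the threshold for glutathione yourself. A chip given glutathione without EDC/NHS will help show how much simply adsorbs.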